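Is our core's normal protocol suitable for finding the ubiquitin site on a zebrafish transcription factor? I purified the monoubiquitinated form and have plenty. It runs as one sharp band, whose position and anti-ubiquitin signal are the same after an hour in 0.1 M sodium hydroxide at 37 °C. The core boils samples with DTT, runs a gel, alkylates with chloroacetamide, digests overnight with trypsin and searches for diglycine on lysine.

Yes, submit it under the normal protocol.

Preparation needs extra thought when ubiquitin is attached through cysteine, serine or threonine. DTT cleaves the cysteine thioester, and boiling or a night at pH 8 can remove some ester-linked ubiquitin. Abundant conjugates of that kind can still be identified, but scarce ones may be missed.

Your conjugate, though, is unchanged by sodium hydroxide treatment that would hydrolyse both thioesters and oxyesters. That points to an amide bond, most often to lysine, which readily tolerates heating, reduction and overnight digestion. You would gain nothing from making ester standards or moving to an acidic digest.

Let the core boil, reduce and digest the sample, then search for a variable 114.0429 Da addition on lysine. Allow missed cleavages, since trypsin generally skips the modified residue, and include the protein's amino terminus, which can also form an amide with ubiquitin. Keep the chloroacetamide, as it is less prone than iodoacetamide to adducts that imitate diglycine. Accept a site when the precursor mass is accurate and the fragments localise it.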